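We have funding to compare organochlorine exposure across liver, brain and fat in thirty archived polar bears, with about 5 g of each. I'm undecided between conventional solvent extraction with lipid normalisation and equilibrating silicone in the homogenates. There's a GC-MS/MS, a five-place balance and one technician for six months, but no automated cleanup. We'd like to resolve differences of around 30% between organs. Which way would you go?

I'd use silicone. It compares chemical activity directly and needs little cleanup, whereas lipid normalisation can distort brain comparisons by more than 30%, because phospholipids and cholesterol hold organochlorines differently from storage fat.

Spend the first month piloting three bears. Try duplicate 2 g portions with 40 to 50 mg of pre-cleaned silicone (so your balance can register the weight gain), about 0.1 to 0.3 mm thick, at 4 °C, relocating it eight to ten times daily in liver and brain. Confirm equilibrium with two thicknesses at one and three weeks, and keep depletion below 5%. Add labelled surrogates, and run each bear's organs together. Thirty bears should comfortably resolve 30%.

Weigh each piece before and after. Absorbed lipid adds analyte, and brain may give up less than liver or fat, mimicking much of a 30% difference. Divide each result by 1 + Kf, using that piece's fractional gain f and the lipid/silicone partition coefficient K (roughly 23 if unknown).

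Choose solvent extraction if liver or brain won't equilibrate, or you need comparability with published lipid-weight data. Reserve 1 g of each tissue for that.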